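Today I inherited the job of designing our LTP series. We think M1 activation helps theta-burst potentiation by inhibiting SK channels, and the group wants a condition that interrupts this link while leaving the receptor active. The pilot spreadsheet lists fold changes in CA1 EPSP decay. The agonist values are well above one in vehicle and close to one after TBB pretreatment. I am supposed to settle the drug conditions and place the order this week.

The whole design assumes that TBB protects SK current from the agonist, and these fold changes cannot tell me that. CK2 inhibitors can slow decay on their own, even under apamin. The pilot EPSPs may simply have started too long to lengthen much further, with SK inhibition intact. I would then misread every LTP result. This isn't seen consistently across labs, so I will retrieve our raw time constants and try a 30-minute TBB wash-in, with and without apamin.

The drug choice has to rest on the current itself. I will compare hour-long incubations in vehicle, 10 μM TBB, 10 μM TMCB and, because PKC is the rival candidate, 200 nM Go6976. Using perforated patch in TTX and XE-991, I will evoke tails with 100 ms steps from −50 to +10 mV. Each cell gets baseline, agonist and 100 nM apamin measurements, giving F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

Only an inhibitor that convincingly lifts F toward 1 goes on the LTP order, though somatic recordings won't settle what happens in spines.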